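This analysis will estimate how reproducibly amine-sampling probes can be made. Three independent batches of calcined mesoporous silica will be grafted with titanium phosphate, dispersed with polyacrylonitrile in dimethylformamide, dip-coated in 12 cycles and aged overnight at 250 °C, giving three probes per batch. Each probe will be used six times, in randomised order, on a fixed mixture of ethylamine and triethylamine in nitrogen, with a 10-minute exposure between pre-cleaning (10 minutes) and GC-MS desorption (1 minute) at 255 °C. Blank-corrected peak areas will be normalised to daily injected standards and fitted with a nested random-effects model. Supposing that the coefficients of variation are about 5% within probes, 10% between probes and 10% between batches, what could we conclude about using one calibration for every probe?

Let's start with what a peak area measures: the amine that a probe captures and then releases in one minute. The daily standards remove instrument drift, leaving differences in uptake and release, which are what a shared calibration has to tolerate.

Could something else supply that signal? Residual dimethylformamide can yield dimethylamine, which has the same mass as ethylamine, and acidic sites can carry amine over between runs. Either would have to vary by around a tenth of the signal to explain our spread. After overnight ageing, ten minutes of cleaning and blank correction, that is unlikely.

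Now suppose the grafting had failed. Silica's own silanols would still capture amines, so we can't treat these peaks as proof of titanium phosphate. But we're asking whether the finished probes respond alike, and the measurement answers that whichever sites do the work.

So we add the variances. With one calibration, a single reading from a random probe has a coefficient of variation of √(5² + 10² + 10²), or 15%. Calibrating each batch gives about 11%, and calibrating each probe gives about 5%, before adding uncertainty in the calibration itself. Repeating measurements on one probe barely helps a shared calibration, because about 14% stays with that probe as a fixed offset.

We would conclude that the probes are repeatable individually but only roughly interchangeable. One calibration is adequate if we can accept about ±30% at 95% coverage, bearing in mind that three batches estimate the batch term loosely and that we tested one mixture in nitrogen. For anything tighter, we should calibrate each probe, which gets us to about ±10%.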